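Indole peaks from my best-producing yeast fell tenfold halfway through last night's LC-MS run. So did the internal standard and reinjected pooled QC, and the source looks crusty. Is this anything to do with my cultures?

Almost certainly not in the biological sense. The pooled QC is the same material each time, so its fall alongside the internal standard points to lost instrument sensitivity, most likely from that dirty source. Your extracts may have supplied the crust, though, especially if they contain Tween, lipids or salts.

Photograph the source and tell whoever runs the instrument, then work through these:

- Clean the spray shield and cone or capillary inlet by the manufacturer's procedure, once cool, and check the needle for a partial blockage. Recovery of a neat standard confirms the cause.
- If the signal stays low, infuse tuning mix. A weak response suggests deeper contamination or a spray fault, which may need an engineer.
- If infusion is normal, check pressure and retention times for a leak or blockage, then check injection volume. If only extracts read low, flush the column and replace the guard, as retained matrix can suppress ionisation.

Keep the extracts frozen and dark, and rerun everything after the last good QC, ideally the whole batch. I wouldn't trust internal standard correction across a tenfold drop.

For the rerun, dilute as far as sensitivity allows, divert the salty front and late wash to waste, and inject a QC every six to eight samples. Clusters spaced 44 Da apart suggest Tween, in which case reduce it in the medium or improve the cleanup.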